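# Confirm axon identity when mapping projections with Cre-dependent AAVs

When you map a cell type's projections with a Cre-dependent AAV, a largely specific injection site does not guarantee that every labeled axon belongs to that type. In adult SERT-Cre mice given lox-stop-lox GFP vectors in the raphe, most GFP neurons contain serotonin, yet roughly 1–10% of GFP axons in the medial forebrain bundle lack serotonergic staining. Checking cell bodies and then counting every GFP fiber can therefore overstate the serotonin projection.

Some stray labeling occurs because the vector expresses GFP without Cre. FLEX vectors can also label nonspecifically. Most stray expression is in glia and short-range neurons, but leak into long-range neurons probably contributes to the marker-negative axons. Some may instead be serotonin axons that stain too weakly.

Co-stain each candidate terminal field for GFP and either the serotonin transporter (SERT) or serotonin. Use chicken anti-GFP (1:1,000) with goat anti-SERT or rabbit anti-serotonin (each 1:5,000) for 48 hours at 4°C. Take confocal stacks with a 63×/1.4 objective at one Airy unit, and require the marker to follow the GFP fiber through successive planes. Check that nearby serotonin axons stain at the same depth, and report GFP-only fibers separately as unconfirmed.

To check your preparation for leak, inject several Cre-negative mice alongside Cre-positive ones, matching lot, dose, site, survival time and staining. Co-inject fluorescent beads to confirm placement. Inspect the injection site, tract and targets. Long GFP axons without Cre mean that leak can contaminate the fields they reach. If confirmed injections consistently give only local labeling or none, leak is unlikely to affect distant targets, and marker-negative axons in Cre-positive mice point to weak staining or off-target Cre.

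The 1–10% range applies to the medial forebrain bundle about three weeks after injecting 10–25 nl of CAG-driven vectors at 10¹²–10¹³ particles/ml. Don't assume that it carries over to individual terminal fields, to FLEX, or to other promoters, doses, Cre lines or brain regions.

GFP still gives the right broad picture in dorsal and median raphe target fields confirmed by co-staining, where a large majority of labeled axons contain serotonin. Counting every fiber is also right if you are asking only where the labeled cells project, whatever their transmitter. If you will call a projection serotonergic, map only the fields where the GFP axons themselves are confirmed.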